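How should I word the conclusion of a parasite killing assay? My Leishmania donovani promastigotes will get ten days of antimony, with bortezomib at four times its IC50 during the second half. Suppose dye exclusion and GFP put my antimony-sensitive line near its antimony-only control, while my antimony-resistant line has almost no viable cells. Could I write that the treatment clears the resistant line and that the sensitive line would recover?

No, recovery tends to run the other way. After this treatment the resistant line regrows reliably, while most sensitive cultures show no regrowth within three weeks.

Part of the explanation is likely to lie in your controls. The resistant line resumes dividing in antimony, so a sliver of its control may still hold enough dividing cells to refill a flask. As for the intact-looking sensitive cells, permanent loss of division and a long pause, conceivably from residual bortezomib, both fit.

Wash several independent cultures per line, plus antimony-only controls, at 1800 × g for 10 minutes. Resuspend in drug-free medium at 26 °C and check weekly for motile promastigotes. Give the fraction regrown at day 21, and keep negatives for six to eight weeks, as recovery can take five even with antimony alone.

In the paper, present ratios and absolute viable counts as the state of the cells at washout. Base the conclusion on the regrown fractions, describing negatives as "no regrowth by day 56", or whichever day you stop.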